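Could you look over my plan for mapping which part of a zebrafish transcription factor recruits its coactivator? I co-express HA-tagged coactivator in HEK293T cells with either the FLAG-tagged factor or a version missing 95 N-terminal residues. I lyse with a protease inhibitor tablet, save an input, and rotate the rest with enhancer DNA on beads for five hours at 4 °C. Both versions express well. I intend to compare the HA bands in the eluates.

First make sure that both versions last five hours. A deletion can expose a region that invites degradation even in cold lysate, and your tablet inhibits the proteasome poorly. A vanishing bait would mimic lost binding while your early input looked fine.

Add fresh MG-132 to every lysate, including controls, at 20 µg/mL (1:500 from 10 mg/mL in DMSO). Keep the tablet, and supplement the binding buffer too. This dose rests on thin evidence from one Oct4 truncation, so pilot it against DMSO alone. Blot whole reactions, beads included, at zero and five hours. Final signal divided by starting signal should be near one for both FLAG proteins and the coactivator. Otherwise, shorten binding or adjust the inhibitors.

Check that your enhancer fragment supports recruitment, since monomer and dimer sites can recruit differently. Also measure HA in every input, because each construct may alter coactivator abundance. Divide bound HA by input HA, subtract that ratio for a coactivator-only control, and compare at similar FLAG recovery.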